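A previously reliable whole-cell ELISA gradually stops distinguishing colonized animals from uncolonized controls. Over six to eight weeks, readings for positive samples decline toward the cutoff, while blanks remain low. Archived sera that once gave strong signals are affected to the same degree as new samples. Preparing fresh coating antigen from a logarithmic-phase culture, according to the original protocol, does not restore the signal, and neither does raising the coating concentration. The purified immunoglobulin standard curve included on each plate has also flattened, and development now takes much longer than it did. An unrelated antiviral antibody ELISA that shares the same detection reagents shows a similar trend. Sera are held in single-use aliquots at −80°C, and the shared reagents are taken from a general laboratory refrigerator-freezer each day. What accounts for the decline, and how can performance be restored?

The most likely cause is a deteriorating enzyme conjugate. The flattened immunoglobulin standard and the decline in an unrelated ELISA both point to shared detection reagents. Daily warming or repeated thawing damages conjugates, and a general refrigerator-freezer may add automatic defrost cycles. Degraded substrate is the next candidate, followed by an inhibitor in a shared buffer, such as azide with HRP or phosphate with alkaline phosphatase.

One plate should separate these. Run the standard curve with old and new conjugate, each developed with old and new substrate. Recovery with one replacement identifies the culprit. If all four combinations remain weak, remake the buffers, replace any separate detection antibody, and check the reader. For a quicker check, add diluted conjugate directly to substrate. HRP should turn TMB blue rapidly, although this can miss partial loss and does not test antibody binding.

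Replace the failed reagent and titrate any new conjugate against archived positive and negative sera, using the original coating concentration and development time. Store it as the manufacturer directs, typically at 4°C or in 50% glycerol at −20°C, in small aliquots in a monitored unit without automatic freezer defrosting. Make working dilutions fresh.

Retest samples from the affected period in both assays, since weak positives may have been scored negative. Charting the raw OD of a control serum at a fixed development time will reveal any recurrence early.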